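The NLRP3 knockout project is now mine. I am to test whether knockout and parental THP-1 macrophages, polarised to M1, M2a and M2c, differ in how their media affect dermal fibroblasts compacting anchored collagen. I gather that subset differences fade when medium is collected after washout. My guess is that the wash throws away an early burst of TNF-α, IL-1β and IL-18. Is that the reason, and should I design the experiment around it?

The effect itself is established, if not for every line. With human monocytic-line macrophages and 10% serum, early medium gives low compaction for M1, intermediate for M2a and high for M2c, while late medium does not clearly separate them.

My explanation is probably right for M1, as those three cytokines are largely gone from late medium. It remains an inference, though, and it cannot account for M2a and M2c converging. The wash also removes LPS and IFN-γ, which act on compaction themselves. They do not reproduce early M1 medium alone, but they stop me reading it as pure secretion. I should therefore plan around the timing effect without assuming its cause.

For both genotypes, I will save the 0–24-hour medium, wash, and save the 24–48-hour medium. Cell-free wells will hold the agents for 24 hours: 100 ng/mL LPS and 20 ng/mL IFN-γ, 20 ng/mL IL-4 and 20 ng/mL IL-13, or 50 ng/mL IL-10. Plain medium completes the set. Extra serum means extra compaction, so every gel gets the same amount until the 72-hour reading.

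Late medium will serve if it tells my subsets apart. If separation appears only early and the cell-free controls fail to mimic it, I will measure three early batches per subset and genotype, then reconstitute the averages without agents. For orientation, one M1 mixture uses, in ng/mL, 10.052 TNF-α, 0.842 IL-1β, 0.006 IL-12, 13.637 IL-8, 0.339 IL-18, 89.730 MCP-1 and 9.999 TGF-β. Gels compact less in it than in M2 mixtures at 2.5% serum. My knockout could also affect something absent from that recipe, such as IL-6 or vesicles.

A share of each mixture will get its agents back at the polarising doses. I will trust the mixture only if that share comes nearer to early medium than the agents do by themselves.

My first run will cover both genotypes in both windows with all the controls, and I will freeze aliquots for the cytokine assays.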